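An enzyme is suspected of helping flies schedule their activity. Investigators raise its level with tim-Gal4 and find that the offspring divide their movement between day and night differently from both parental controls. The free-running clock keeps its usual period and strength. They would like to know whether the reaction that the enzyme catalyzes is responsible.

Such recordings arise through a chain of events: Gal4 activates a transgene, cells manufacture a protein, that protein contacts partners, and it converts substrate. Behavior could change at any link. Parental controls stop before manufacture, so comparing against them lumps the last three links together. Yet with tim-Gal4, expressing an irrelevant protein can suffice to redistribute activity without disturbing free-running rhythms.

The design follows from interrupting the chain at each link. Driven lacZ and luciferase supply manufacture without the enzyme's functions. A catalytic mutant adds binding, and perhaps residual catalysis, which is why it cannot replace them. The wild-type enzyme supplies everything.

Monitor these four matched crosses together with their five outcrossed parental lines. Divide each fly's day-minus-night mean activity by the sum of those means, and compare genotypes by ANOVA with Tukey's test.

Above all, the enzyme must differ from both unrelated proteins as well as its parental controls. Otherwise nothing specific has been shown. Catalysis further requires a difference from the mutant at comparable abundance. The artifact is known only from males with this driver, so gauge it locally by comparing the unrelated proteins with their parental controls.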